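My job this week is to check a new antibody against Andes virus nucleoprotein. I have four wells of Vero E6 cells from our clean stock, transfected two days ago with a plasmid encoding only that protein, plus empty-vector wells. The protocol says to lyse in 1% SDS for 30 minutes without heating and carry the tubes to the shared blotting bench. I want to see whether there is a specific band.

Unheated SDS would worry me if these were hantavirus-infected monolayers, which can remain infectious in it even though free virus is readily inactivated. These cells, however, make a single viral protein from a plasmid and were never infected. Nucleoprotein alone cannot produce virus, so there is nothing for an outgrowth test to find and no reason to change detergent. I will lyse as written, follow our normal rules for transfected cultures, and look for a band near 50 kDa that is missing from the empty-vector lanes.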